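Aminooxyacetate is supposed to tell you how much hydrogen sulfide a particular enzyme makes. You treat your bacteria and see how much less gas comes off. Sometimes more comes off, probably because the compound also attacks sulfide-consuming enzymes that use the same cofactor.

An amyloid researcher has a similar job: finding which small protein clusters are born on existing fibrils. She blocks that route and watches membrane leakage disappear. But her inhibitor also inactivates clusters born elsewhere, and she assigns them the wrong birthplace. Testing it on ready-made clusters exposes the second action.

The chemistry differs, but each measurement merges an intended effect with an unintended one.

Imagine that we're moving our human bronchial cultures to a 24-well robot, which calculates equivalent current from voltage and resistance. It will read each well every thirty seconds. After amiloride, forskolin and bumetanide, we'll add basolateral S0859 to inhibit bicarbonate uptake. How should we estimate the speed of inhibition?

Equivalent current is a net figure, just as released gas is, and an opposing response would be folded into it. Under short circuit, these cultures answer S0859 with a small, fleeting rise before the decline. CFTR block leaves that rise standing and CaCCinh-A01 inhibits it, so we suspect calcium-activated chloride channels. On our robot it might appear as nothing more than a shoulder, which we would mistake for slow drug action.

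Borrow the amyloid remedy, and test the drug where its intended effect should be out of the picture. Give some wells CFTRinh-172, then S0859 or vehicle, and sample them as often as possible. Leave the duration of any rise out of your fits. If you prefer suppressing it with CaCCinh-A01, show both that it vanishes and that CFTR current survives. Subtract the control only if it finishes at baseline, because some preparations lose current to S0859 without CFTR. And if an unsuppressed rise overlaps most of the fall, report just the plateau inhibition.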